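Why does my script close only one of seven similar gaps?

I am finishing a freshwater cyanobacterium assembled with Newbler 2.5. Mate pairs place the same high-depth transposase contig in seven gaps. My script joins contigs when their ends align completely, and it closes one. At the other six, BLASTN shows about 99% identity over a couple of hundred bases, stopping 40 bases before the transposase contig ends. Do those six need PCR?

Probably not. That contig combines seven copies, and its last 40 bases likely come from the flank of the gap you closed. Align them there to check, since tip length alone is no established guide.

For the other six, accept the local matches if they are correctly oriented and extend into the gap. Remove the disagreeing 40 bases, keep each gap's own flank, and merge with the overlap included once. Do not simply concatenate, which would double the overlap and insert the stray tip. Confirm each fill using mate-pair spacing and remapped reads.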